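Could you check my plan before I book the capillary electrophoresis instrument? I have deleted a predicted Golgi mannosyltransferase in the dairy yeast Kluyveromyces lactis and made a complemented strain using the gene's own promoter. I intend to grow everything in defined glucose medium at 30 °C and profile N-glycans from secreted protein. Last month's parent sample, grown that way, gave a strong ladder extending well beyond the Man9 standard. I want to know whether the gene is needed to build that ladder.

Your plan is sound, and you can keep the defined medium.

A deletion comparison misleads when the parent does not make the product under the chosen conditions. For example, Aspergillus fumigatus makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, where parent and mutant therefore look alike. Your parent already makes the ladder in the medium you will use, so its loss would be visible. This question needs neither a medium screen nor a constitutive promoter.

1. Grow independent cultures of the parent, mutant and complemented strain in one batch of medium. Keep last month's conditions and harvest at a comparable growth stage.
2. Carry uninoculated medium through the whole preparation to identify background peaks.
3. Remove the cells and collect total secreted protein. Use equal amounts from each culture, since a lightly loaded sample can seem to lack its weaker peaks.
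4. Release the N-glycans with PNGase F, then label and separate them as before. Include Man5GlcNAc2 to Man9GlcNAc2 standards, and record long enough to capture the entire ladder.
5. Align the traces and compare each ladder peak. Call it dependent on the gene if it is present in the parent, absent from the mutant and blank, and restored by complementation.
6. Confirm the affected species by mass spectrometry and mannosidase digestion, because migration alone establishes neither composition nor linkage.

If the ladder shortens or disappears and complementation brings it back, conclude that the gene is needed for the missing species. If it persists in a verified deletion, conclude that the gene is dispensable for that ladder under these conditions. A related enzyme could be covering for it, so that result would not establish that the gene has no role.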